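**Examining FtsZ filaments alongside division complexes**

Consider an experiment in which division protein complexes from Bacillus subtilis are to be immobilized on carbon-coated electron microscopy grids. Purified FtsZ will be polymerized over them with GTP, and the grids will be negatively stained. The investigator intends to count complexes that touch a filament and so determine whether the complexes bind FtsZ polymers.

A filament held by the support can look just like one held by a particle beside it. Microtubules growing at 37°C, for example, adhere to sample-free hydrophilized Formvar even after brief cold blocking. FtsZ on carbon may or may not behave similarly, so a raw contact count needs controls.

Begin by polymerizing FtsZ over empty grids, both blocked and unblocked, and counting filaments in random fields. One block worth trying is serum and albumin on ice, followed by 10% goat serum with protease inhibitors for 15 minutes at 37°C. It gives partial relief on Formvar with tubulin rich in associated proteins, although even there warmth has no demonstrated advantage over longer chilling. Keep it if it lowers your counts. Also note any particles contributed by the FtsZ preparation, and disregard them later.

The essential control is a parallel grid bearing latex beads about the size of the complexes, blocked and incubated identically. The share of beads touching filaments approximates incidental contact. Infer FtsZ binding only when the share of complexes is distinctly higher.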